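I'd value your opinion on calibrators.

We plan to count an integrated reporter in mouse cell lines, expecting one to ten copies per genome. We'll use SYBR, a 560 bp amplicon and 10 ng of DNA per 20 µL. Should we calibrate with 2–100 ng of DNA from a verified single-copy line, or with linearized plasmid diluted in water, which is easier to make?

**Reply**

Your options differ in how much of the sample's surroundings they reproduce. A calibrator lacking those surroundings may respond differently, and the difference gets reported as quantity.

Your plasmid wells would hold very little DNA. In long microbial SYBR assays, that can depress efficiency without spoiling the standard curve, for uncertain reasons. In mouse DNA it's a suspicion, but it could make a single insertion look like several.

Choose the single-copy line, whose lowest point still provides 0.1 ng/µL. Compare efficiencies fitted to individual amplification curves to confirm that standards and unknowns agree. If you later need the plasmid, add about 0.05 ng/µL non-target DNA, free of primer sites, to the master mix for all wells. Accept it only if the per-well efficiencies match and your verified line reads as one copy.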